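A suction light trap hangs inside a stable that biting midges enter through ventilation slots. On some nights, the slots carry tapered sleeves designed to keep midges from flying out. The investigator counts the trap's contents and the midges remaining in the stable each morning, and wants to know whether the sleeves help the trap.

Suppose E midges enter and X escape, leaving T trapped and R indoors. Then T+R = E−X, and sleeves may reduce both E and X. The share T/(T+R) has odds T/R. Multiplying T by a and R by b multiplies those odds by a/b, so halving R mimics doubling T, adding nearly 20 points to a middling share.

Therefore, estimate a and b separately from nightly counts, with intervals, before proposing diversion. Only a above one indicates extra capture. Evidence for restricted entry varies between labs, so check whether your own totals fall.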